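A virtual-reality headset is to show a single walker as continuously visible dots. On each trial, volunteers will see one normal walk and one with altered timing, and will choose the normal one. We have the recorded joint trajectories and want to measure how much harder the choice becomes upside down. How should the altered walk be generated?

Write joint j's trajectory as x_j(t). Temporal scrambling replaces it with x_j(t + d_j), so the timing between two joints changes by the difference between their offsets. If a limb shares one offset, every difference inside it is zero and its internal motion survives. Different offsets within the limb destroy that motion.

For two fighters drawn with short-lived dots, this distinction determines the result. Within-limb thresholds roughly double with inversion, while whole-limb thresholds barely change, however configural that manipulation seems. The contrast isn't established for a lone, continuously visible walker, so build the comparison into the headset task.

Choose three limbs with three joints each, and draw three random offsets. In one condition, shuffle all three among each limb's joints. In the other, give each limb one. Overall scrambling is now matched. Interleave the conditions, inverting both alternatives on inverted trials, and vary the offset spread to find 75 percent correct. For each observer and scheme, calculate R = inverted threshold / upright threshold. If R is reliably larger within limbs, the choice matters here too, and you should adopt that scheme.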